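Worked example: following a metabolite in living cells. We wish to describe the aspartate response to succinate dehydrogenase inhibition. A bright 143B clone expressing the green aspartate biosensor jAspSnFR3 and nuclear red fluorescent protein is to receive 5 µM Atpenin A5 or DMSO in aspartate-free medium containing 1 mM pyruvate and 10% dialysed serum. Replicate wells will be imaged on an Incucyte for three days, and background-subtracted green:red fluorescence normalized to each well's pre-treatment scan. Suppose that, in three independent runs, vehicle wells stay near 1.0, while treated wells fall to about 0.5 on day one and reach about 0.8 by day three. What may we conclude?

If this reading proved wrong despite steady vehicle wells, the cause would be something the drug does to the fluorescence itself, since neither DMSO nor baseline normalization would reveal that. One candidate is the red reference. Slowly dividing cells can accumulate fluorescent protein or change their balance of nucleus and cytoplasm. However, both proteins experience the same slowing of dilution, and you would need their relative abundance to halve and then rise by 60%. Modest drift is plausible, but that large reversal is unlikely.

The other candidate is the green sensor responding to pH or accumulated succinate. It is selective for aspartate, and halving its signal through pH would require substantial, sustained acidification, which is unlikely in viable cells in buffered medium. Meanwhile, blocking succinate dehydrogenase directly restricts oxaloacetate production, so an aspartate fall is expected.

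You can reasonably conclude that intracellular aspartate falls during the first day and partly recovers by day three. The sensor is nonlinear and fluoresces without ligand, so 0.5 and 0.8 do not mean 50% and 80% of the starting concentration. The curves also leave open whether the recovery reflects increased synthesis or reduced consumption.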